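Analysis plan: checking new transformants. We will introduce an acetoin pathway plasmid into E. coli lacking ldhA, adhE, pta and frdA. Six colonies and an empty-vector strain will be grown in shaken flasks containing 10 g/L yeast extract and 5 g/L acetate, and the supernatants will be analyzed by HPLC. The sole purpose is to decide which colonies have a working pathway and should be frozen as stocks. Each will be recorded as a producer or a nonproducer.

Compare each transformant with the empty-vector strain grown in the same medium, because that difference shows whether the plasmid works. Identify acetoin and 2,3-butanediol against standards, and add their concentrations, since cells can convert one into the other. Run uninoculated medium to check for overlapping peaks. Score a colony as a producer if its total is clearly above the empty-vector level in replicate cultures.

The medium would need more thought if we meant to claim production from acetate. In this four-deletion background, aerobic cultures can make almost all their diols from yeast extract, with acetate adding very little. Such a claim would call for acetate-free controls and, by default, defined medium with vitamins and a starting dose of aspartate.

Our only output, however, is a yes or no for each colony. Acetoin made from yeast extract demonstrates a working pathway just as well as acetoin made from acetate, and good growth helps the screen. We will use the yeast extract medium as planned and freeze the colonies that score as producers.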